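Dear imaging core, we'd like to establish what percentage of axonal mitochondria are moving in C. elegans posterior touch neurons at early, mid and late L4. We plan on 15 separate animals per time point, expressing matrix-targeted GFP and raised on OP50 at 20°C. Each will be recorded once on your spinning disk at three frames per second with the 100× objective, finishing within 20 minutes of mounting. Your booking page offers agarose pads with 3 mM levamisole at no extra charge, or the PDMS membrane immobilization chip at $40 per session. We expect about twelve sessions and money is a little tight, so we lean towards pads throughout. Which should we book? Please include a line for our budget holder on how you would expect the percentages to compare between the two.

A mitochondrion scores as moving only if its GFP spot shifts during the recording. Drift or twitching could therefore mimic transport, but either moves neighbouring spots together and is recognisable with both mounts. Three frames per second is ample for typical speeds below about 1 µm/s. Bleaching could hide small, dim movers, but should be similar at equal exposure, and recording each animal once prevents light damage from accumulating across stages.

What no recording can show is whether a mitochondrion would have behaved the same way in an untreated worm. Using pads throughout makes the treatment consistent, which might preserve the ranking of stages, but any shared drug effect would remain in all three percentages. Levamisole acts mainly on muscle, and a motionless body says little about traffic inside an axon. The plan therefore depends on an untested assumption that the drug is neutral.

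Nothing in the booking details predicts how that assumption fails. That knowledge comes only from limited experimental evidence in L4 touch neurons, where 3 mM levamisole raises the moving share about twofold, with or without a membrane pressing on the animal. The cause is unexplained, and the figure should not be carried over to other neurons or doses. Comparing stage-matched worms with and without the drug at one chip pressure would expose the effect locally.

Book the drug-free chip for all twelve sessions, using the gentlest pressure that steadies the axon, and keep any levamisole recordings out of the baseline. The budget line can read: “We request $480 for drug-free immobilization, because the free levamisole pads are expected to roughly double the percentage of moving mitochondria and would give us an inflated baseline.”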